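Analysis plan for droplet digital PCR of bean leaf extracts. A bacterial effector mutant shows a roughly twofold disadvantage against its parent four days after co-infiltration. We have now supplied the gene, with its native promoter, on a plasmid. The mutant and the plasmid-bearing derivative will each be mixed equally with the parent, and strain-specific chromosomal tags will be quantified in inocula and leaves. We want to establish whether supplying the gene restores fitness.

The primary endpoint will fall well into the population plateau, provisionally on day 14, with days 4 and 7 secondary. Plasmid rescue can emerge long after the defect, so an early extraction alone could wrongly condemn a working construct.

At each harvest, we will calculate log[(test/parent in leaf) ÷ (test/parent in inoculum)], with confidence intervals. Rescue requires the derivative to significantly exceed a mutant that remains below zero. Because evidence for this schedule is limited, viable counts of the parent will confirm when the plateau begins.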